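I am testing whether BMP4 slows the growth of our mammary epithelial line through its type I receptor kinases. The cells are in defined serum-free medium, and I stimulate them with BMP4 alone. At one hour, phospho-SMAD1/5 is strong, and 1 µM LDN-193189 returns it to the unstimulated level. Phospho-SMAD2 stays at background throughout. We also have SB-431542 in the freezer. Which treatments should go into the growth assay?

A hasty plan would add SB-431542 and so introduce a second drug with nothing to remove. That addition matters when TGF-β is the stimulus. In that setting, LDN-193189 leaves part of the SMAD1/5 phosphorylation intact, possibly because inhibited ACVR1 still offers the substrate to TGFBR1, and 0.125–0.25 µM SB-431542 clears the rest while mostly sparing SMAD2.

Your ligand is BMP4, which signals to SMAD1/5 without needing TGFBR1. Your blot already shows complete inhibition, and you can take it at face value.

Go ahead with four groups: vehicle, BMP4, 1 µM LDN-193189, and BMP4 plus LDN-193189. Match the solvent across wells, add the inhibitor before the ligand, and count cells while they are still subconfluent. Lyse spare wells during the assay to check that suppression lasts. Compare BMP4 with vehicle, then compare BMP4 plus drug with drug alone, so that any effect of the compound itself is accounted for. If the slowdown disappears, that supports a requirement for BMP type I receptor activity.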